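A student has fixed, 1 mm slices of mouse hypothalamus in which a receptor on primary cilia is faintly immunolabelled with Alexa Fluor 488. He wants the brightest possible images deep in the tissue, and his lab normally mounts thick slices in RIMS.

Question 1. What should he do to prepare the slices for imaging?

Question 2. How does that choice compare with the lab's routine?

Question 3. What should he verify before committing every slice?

Answer 1. He should lower the iohexol and recover the refractive index with other solutes. OPTIClear does this with 32% iohexol, 20% N-methylglucamine and 25% 2,2'-thiodiethanol (w/v, pH 7-8). He should incubate for six hours at 37 °C and mount in it.

Answer 2. RIMS carries over twice as much iohexol, which dims xanthene dyes like his in a concentration-dependent way.

Answer 3. Even OPTIClear sacrifices some brightness, and its benefit for cilia is unproven. He should compare both media on spare slices, shallow and deep, without changing microscope settings.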